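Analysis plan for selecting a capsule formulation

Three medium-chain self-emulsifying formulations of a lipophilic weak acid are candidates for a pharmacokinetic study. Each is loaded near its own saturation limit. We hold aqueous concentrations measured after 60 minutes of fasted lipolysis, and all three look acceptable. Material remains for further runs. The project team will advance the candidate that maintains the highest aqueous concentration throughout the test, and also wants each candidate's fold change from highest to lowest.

The ranking depends on each candidate's minimum, which the existing endpoints cannot establish. Early digestion can move drug into a transient dense oil and precipitate before it partly returns. A candidate that recovers well could therefore be selected despite having the deepest trough.

Each candidate will first undergo a pilot at its intended loading and enzyme activity. We will sample during dispersion and at 2, 5, 10, 15, 30 and 60 minutes of digestion, including the earliest point because the exact minimum matters. The expected pattern has been described for only one acid and its salts, so the pilot will decide the timing.

In replicate runs, the high sample will be collected immediately before enzyme addition, when drug in fine droplets remains in the supernatant. The low sample will be collected at the pilot's minimum, or at about 5 minutes if a pilot cannot be completed. Lipase will be inhibited on collection.

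All samples will be centrifuged at 9,800 g and 37 °C for 15 minutes. Supernatant will be withdrawn without disturbing the drug-rich oil above the pellet. Uncentrifuged aliquots will provide totals, and percent aqueous will be calculated as 100 × aqueous concentration / total concentration, with correction for enzyme and titrant dilution.

We expect high samples near the total and low samples well below it. Any departure will prompt a review of the time course, and labels will not simply be exchanged. A surfactant-rich candidate may truly fall only slightly, while any heavily loaded lipophilic salt added later may separate before digestion begins.

Because loadings differ, candidates will be ranked by absolute minimum aqueous concentration. Fold change will be the high concentration divided by the low concentration. Endpoints will be reported separately to describe recovery. The report will state that aqueous drug includes drug in droplets and micelles, so this ranking need not predict free concentration or membrane flux.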